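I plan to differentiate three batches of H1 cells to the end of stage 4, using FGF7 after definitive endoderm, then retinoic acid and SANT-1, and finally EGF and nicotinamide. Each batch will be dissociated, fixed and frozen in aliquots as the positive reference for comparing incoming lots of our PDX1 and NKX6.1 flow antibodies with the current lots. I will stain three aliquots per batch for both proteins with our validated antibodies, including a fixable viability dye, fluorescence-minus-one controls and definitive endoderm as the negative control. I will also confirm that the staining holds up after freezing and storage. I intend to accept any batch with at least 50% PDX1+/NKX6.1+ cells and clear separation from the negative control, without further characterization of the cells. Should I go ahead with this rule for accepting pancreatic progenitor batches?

These cells have a narrow job, which is to show whether a new antibody lot stains the same material as the current lot does. For that, they need to contain both antigens, give a clearly resolved positive population and stay consistent between aliquots. My acceptance rule only has to secure those properties.

PDX1 and NKX6.1 staining alone would not establish that the cells can go on to make functional beta cells, and the remaining cells could include other endodermal or early endocrine types. Neither point affects a lot comparison. Both lots will see the same mixture, so differentiation assays or transcript profiling would be unlikely to change any decision about an antibody.

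There could be circularity in using antibodies to qualify cells that then qualify antibodies. But the current antibodies are already validated, and the incoming lots play no part in accepting a batch. Definitive endoderm supplies a biological negative that should reveal nonspecific binding, the fluorescence-minus-one controls support the gates, and the viability dye excludes cells that were dead before fixation and might stain spuriously.

The 50% threshold is somewhat arbitrary, but nothing depends on its exact value. At that frequency, an ordinary acquisition will give thousands of double-positive events, enough to see a loss of brightness or a shift in the positive fraction. A batch with plentiful but dim positives would be a poor reference, and my requirement for clear separation already excludes it. Variation between differentiations should not be mistaken for a lot effect either, since old and new lots will be compared on the same batch.

That leaves the frozen material itself. Uneven aliquots or fading epitopes could undermine the reference, but staining three aliquots per batch checks the first, and confirming staining after freezing and storage checks the second. The properties I am relying on are all being measured directly, in the form in which I will use the cells.

I am confident that the rule fits this purpose. I will go ahead and accept batches with at least 50% double-positive cells and clear separation from definitive endoderm, without further characterization.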